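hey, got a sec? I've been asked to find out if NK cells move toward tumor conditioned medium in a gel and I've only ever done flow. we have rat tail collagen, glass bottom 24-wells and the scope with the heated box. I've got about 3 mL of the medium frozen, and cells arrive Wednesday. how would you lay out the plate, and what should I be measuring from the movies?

I'd use small gel drops, so attractant diffuses inward.

1. Neutralize collagen on ice to 1.5 mg/mL, with a million cells/mL. Practice before Wednesday.
2. Set one 10 µL drop per well for 30 minutes at 37°C, humidified.
3. In duplicate, add 400 µL of control medium (matched, unconditioned), 50% conditioned medium, or 50% with the same inside the gel (uniform). Include drops with it inside only (reversed). That uses about 0.9 mL per donor. Add CXCL12 wells (100 ng/mL) as a positive control, keeping serum and IL-2 equal throughout.
4. Immediately image the edges, above the glass, at 10x every minute for two hours, with CO2 or HEPES.
5. Track in Fiji's TrackMate. Measure speed and outward displacement divided by path length.

Attraction means more outward bias than in control medium, with inward bias when reversed. Use uniform wells for speed, and report any outward drift there without subtracting it, since collagen may bind attractant and leave a weak gradient. Repeat with three donors.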